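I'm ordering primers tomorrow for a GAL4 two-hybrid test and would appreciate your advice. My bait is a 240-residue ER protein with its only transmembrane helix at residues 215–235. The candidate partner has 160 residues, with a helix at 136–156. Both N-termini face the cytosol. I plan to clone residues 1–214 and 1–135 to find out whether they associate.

Clone residues 1–240 and 1–160 as your primary constructs, keeping their stop codons and placing GAL4 at the N-terminus. Tail-anchored proteins can interact selectively in this assay, and dropping the helix can erase the signal by removing a contact or mispositioning the partners.

Make your planned fragments too, since evidence is limited and your pair may behave either way. Compare intact, singly truncated and doubly truncated pairs in both bait–prey orientations. Trust growth only if empty vectors and an unrelated tail-anchored ER protein give none.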